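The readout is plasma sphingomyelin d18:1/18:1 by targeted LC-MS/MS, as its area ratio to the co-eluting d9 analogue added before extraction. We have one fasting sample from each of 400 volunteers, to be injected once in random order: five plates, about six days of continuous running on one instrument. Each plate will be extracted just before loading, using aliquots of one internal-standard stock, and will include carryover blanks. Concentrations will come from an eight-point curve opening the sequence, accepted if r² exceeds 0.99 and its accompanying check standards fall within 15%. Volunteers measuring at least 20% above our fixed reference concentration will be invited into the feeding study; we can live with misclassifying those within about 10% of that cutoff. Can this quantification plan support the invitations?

The invitations depend on an absolute threshold, so a given plasma concentration must produce the same result, to within about 10%, on the first day and the sixth.

Extraction losses are well covered because the d9 analogue is added beforehand, and co-elution should make ion suppression nearly equal for both compounds. Blanks will expose carryover. Extracting each plate just before loading limits time in the autosampler, and solvent evaporation from a finished extract leaves the ratio intact. Single injections are reasonable for an abundant lipid measured this way.

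The protection is incomplete, however, wherever the two compounds are handled separately. Before mixing, the standard is dispensed on five occasions. A common stock removes preparation differences, but an aliquot that evaporates or redissolves incompletely would shift a whole plate. After ionisation, analyte and standard travel through different mass windows. Drift in mass calibration or transmission, as the instrument fouls over six days, need not affect both equally. The area ratio can therefore move even with perfect co-elution.

Nothing scheduled would test for this. The curve and its checks describe only the opening hours, and blanks say nothing about response. Random order stops drift from tracking volunteer characteristics, but leaves each person's error intact. With a 15% upward shift, someone at 1.05 times the reference would read about 1.21 and be invited, despite being 12.5% below the cutoff. Such a shift is a risk, not a certainty, but it lies outside the stated tolerance.

Plate medians could reveal a gross change. Yet if between-person variation were 25%, two medians of 80 would differ by up to about 10% through sampling alone, which is too coarse for this decision. The opening criteria also leave no spare margin, since a high r² and checks within 15% can admit more than 10% bias at the cutoff.

The plan can support the invitations once accuracy is verified throughout the run. Add aliquots of one plasma quality-control pool with an assigned concentration near the cutoff, extracted on every plate and injected about every ten to fifteen samples from the opening curve onward. Require their running mean to stay within about 5% of that value, and recalibrate and repeat any failing stretch before inviting anyone from it.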